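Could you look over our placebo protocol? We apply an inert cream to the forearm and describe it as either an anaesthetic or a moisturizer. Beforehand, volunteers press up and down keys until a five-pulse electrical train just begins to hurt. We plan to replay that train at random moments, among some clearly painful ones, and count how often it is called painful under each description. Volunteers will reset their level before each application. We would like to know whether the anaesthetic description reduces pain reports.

Weaken the replayed train before you start. People tend to find their chosen level more painful when a computer imposes it, so both cream conditions could approach ceiling. Even aiming under threshold and dropping two pulses can leave around three quarters of trials painful.

1. Use a −50 to +50 scale with pain beginning above zero, and have volunteers set five pulses to −5 or lower.
2. Probe with no more than three pulses at that current.
3. Rehearse the full protocol with pilot volunteers, including random timing and strong shocks. Aim for about half the probes hurting, averaged over descriptions. This check matters most, because the limited evidence concerns conditioning on the back.
4. If too many hurt, try two pulses or −10. Both are unproven, so rehearse again and verify that the strong shocks remain painful.
5. Reset the current only between counterbalanced pairs of applications, so that you compare descriptions within each person at an identical stimulus.

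Resetting will not erase the bias. Plot ratings beside currents, and if both climb, suspect excessive upward adjustment before crediting habituation.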